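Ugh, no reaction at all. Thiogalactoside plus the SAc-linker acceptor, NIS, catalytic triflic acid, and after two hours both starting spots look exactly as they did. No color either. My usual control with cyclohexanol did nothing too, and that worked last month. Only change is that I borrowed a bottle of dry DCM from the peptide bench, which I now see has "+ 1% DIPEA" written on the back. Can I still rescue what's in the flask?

Yes, very probably. The DIPEA neutralized your triflic acid, so the donor was never activated, which also explains the failed control. At 1% by volume you have about 57 µmol of base per mL, normally far more than a catalytic charge of acid. The unchanged spots suggest both partners have survived.

I'd recover them and restart, and do the workup now, since the thioacetate is better not left with NIS.

- Dilute with ordinary DCM, filter off any sieves through Celite, and rinse well.
- Wash with 10% sodium thiosulfate to destroy the NIS, then briefly with cold 5% citric acid to remove the amine, followed by bicarbonate and brine. Avoid hydroxide or carbonate, which can cleave the thioacetate.
- Dry, concentrate and take a proton NMR. Check the donor to acceptor ratio, the SAc singlet near 2.3 ppm, and that the amine is gone. If the mixture is clean, a short silica plug will deal with any residues.
- Coevaporate twice with toluene, dry under high vacuum, and restart on a small portion in additive-free dry DCM with freshly activated sieves. Use fresh NIS, about 1.2 equivalents relative to donor, and 0.1 to 0.2 equivalents of triflic acid at your usual temperature.

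Before committing the recovered material, run your cyclohexanol control in the new DCM. It should turn red-brown and consume the donor within minutes of activation. If it stays dead, replace the triflic acid stock first, then the NIS.

Even with a good control, premixing can give little product with an SAc acceptor, probably because the promoter attacks the thioester too. If your small portion couples poorly, separate the partners and preactivate the donor alone at -78 °C with AgOTf (3 equivalents), then p-TolSCl (1.0, no excess). Add the acceptor (0.9) only once TLC shows the donor is gone, then warm to -20 °C.

You could instead add enough acid to the flask to neutralize the base, roughly 5 µL of triflic acid per mL of solvent, plus the catalytic amount. I'd only do that with easily replaced material, cold and in small portions, because the amine may have consumed some NIS, an overshoot can strip acid-sensitive groups, and the thioacetate would be exposed to active promoter.

Mark the front of that bottle before returning it, and remake any acid stock you diluted from it.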